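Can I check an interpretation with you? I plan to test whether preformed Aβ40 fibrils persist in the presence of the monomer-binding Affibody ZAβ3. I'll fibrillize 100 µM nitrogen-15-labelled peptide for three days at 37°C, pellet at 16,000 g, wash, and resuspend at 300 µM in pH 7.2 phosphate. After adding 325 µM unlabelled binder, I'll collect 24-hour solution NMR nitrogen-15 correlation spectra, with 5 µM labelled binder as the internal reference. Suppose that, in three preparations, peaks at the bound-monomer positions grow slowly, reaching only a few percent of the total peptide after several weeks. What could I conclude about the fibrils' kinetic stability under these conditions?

Fibrils are too large to give solution NMR peaks, so the growing signal reports peptide that has left them and been captured. A few percent of 300 µM is roughly 10 µM, which is comparable to your reference and measurable in 24 hours.

Could release have stalled because the system is near equilibrium or the binder is used up? ZAβ3 binds monomer with a dissociation constant of roughly 20 nM, and over 300 µM remains unoccupied. That holds free Aβ at around a nanomolar or less, well below the concentration needed to sustain Aβ40 fibrils. Capture is also fast compared with weeks, so dissolution is favoured and the slow step is release from the fibrils.

You can conclude that these fibrils are highly kinetically stable in pH 7.2 phosphate at your incubation temperature, persisting for weeks despite a strong monomer sink. Taking 3% in three weeks as an example, the apparent release rate is roughly 10⁻⁸ per second, so ZAβ3 dissolves these preformed fibrils only very slowly.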